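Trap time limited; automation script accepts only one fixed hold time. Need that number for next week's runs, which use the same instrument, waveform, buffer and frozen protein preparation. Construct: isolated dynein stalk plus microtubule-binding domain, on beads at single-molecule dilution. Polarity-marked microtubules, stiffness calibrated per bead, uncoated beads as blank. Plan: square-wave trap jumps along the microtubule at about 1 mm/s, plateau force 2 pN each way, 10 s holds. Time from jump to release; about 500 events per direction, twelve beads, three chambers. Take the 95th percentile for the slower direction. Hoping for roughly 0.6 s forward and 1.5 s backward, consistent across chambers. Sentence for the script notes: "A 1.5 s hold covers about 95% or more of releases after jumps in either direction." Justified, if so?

The sentence is an empirical claim about how many releases fall within a fixed time. It requires that the percentile be measured well and that it carry over to next week's runs.

The fast jump is the first possible difficulty. A bead about 1 µm across moving at 1 mm/s would experience roughly 9 pN of drag. However, it is the trap that moves at that speed, and the bead follows with a relaxation time of around a millisecond or less at ordinary stiffnesses. This is negligible against 1.5 s, and any effect of rapid loading on the bond will recur with the same waveform. Likewise, occasional double attachments would complicate a claim about intrinsic dynein kinetics, but dilution and blanks limit spurious events, and the sentence makes no such claim.

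Truncation could bias the percentile if many attachments outlasted the measurement. The 10 s hold is nearly seven times the hoped-for value, and any survivors would be visible. A directly measured percentile also needs no assumption of exponential lifetimes.

For 500 events, about 25 lie beyond the 95th percentile, and the standard error in coverage is √(0.95 × 0.05/500), or about one percentage point. True coverage in the slower direction should therefore be roughly 93% to 97%. Differences among beads could widen this somewhat, but twelve beads and agreement across three chambers would argue against one unusual bead or chamber setting the result. The word "about" accommodates this uncertainty. In the forward direction, 1.5 s is two and a half times the percentile, so coverage should be higher.

The remaining question is transfer. Instrument, waveform, buffer and protein preparation are unchanged. Shorter holds leave less time for rebinding, which may reduce the fraction of jumps yielding an event, but the claim concerns release times once loaded. About 5% of backward attachments will persist to the next jump, and these then face the faster-releasing direction, where there is ample margin.

If the 95th percentiles come out near 0.6 s and 1.5 s consistently across chambers, the sentence is justified as written. The measurement should proceed as planned, with the hold set to 1.5 s on that result.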